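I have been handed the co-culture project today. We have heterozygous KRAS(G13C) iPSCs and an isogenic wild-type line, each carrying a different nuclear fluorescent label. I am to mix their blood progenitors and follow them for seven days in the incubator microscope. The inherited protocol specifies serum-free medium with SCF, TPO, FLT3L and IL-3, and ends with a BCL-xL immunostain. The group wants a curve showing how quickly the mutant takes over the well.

The request assumes a winner, but my medium may decide who wins. G13C progenitors can divide more and die less than wild type in SCF plus FLT3L, then come out behind when IL-3 is there. Counting by microscope does not remove that dependence. With the inherited recipe alone, I might film the mutant losing and wrongly call it generally unfit.

I need three media at least: SCF plus FLT3L, those two with IL-3, and the original four. The first two isolate IL-3, so they get priority. Spare wells can take single cytokines.

I will sort lineage-negative CD34+CD43+ cells and mix them equally, since the mutant's poorer progenitor output would otherwise skew the start. Swapping the labels will expose any color effect.

For each medium, I will plot live mutant nuclei divided by live wild-type nuclei, normalized to the starting ratio. Does adding IL-3 bring that below one? I will verify the last time point by flow, taking viable events × beads added / bead events for each color. There is no standard effect size to borrow, so mine must come from independent differentiations.

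Parallel lean and rich wells will supply EdU incorporation and, separately, Annexin V/7-AAD and sub-G1 measurements. Dying cells may lose their label, so I will use unmixed wells for these and keep the shrunken cells in the analysis. Those readouts should explain my curves. The BCL-xL stain cannot, because even a losing population can leave brightly stained survivors. Any expression comparison will use cultured cells from the same donor.

If drugs come next, lean wells may be too sickly for consistent measurements. I would then use rich medium and scale each genotype to its own vehicle wells.

Not every lab sees this reversal, and the support is narrow. I will check it in both mixed and unmixed wells before promising any takeover curve.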